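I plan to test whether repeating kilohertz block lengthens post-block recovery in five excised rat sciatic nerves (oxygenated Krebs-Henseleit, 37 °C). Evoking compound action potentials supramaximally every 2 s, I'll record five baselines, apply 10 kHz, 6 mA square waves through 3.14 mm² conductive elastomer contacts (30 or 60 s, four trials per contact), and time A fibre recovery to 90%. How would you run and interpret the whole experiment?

Let's imagine that recovery lengthens, every baseline looks acceptable, and our conclusion is still wrong. What could we have missed?

One candidate is electrochemical injury. Taking 6 mA as the peak, each 50 µs phase carries 0.3 µC, or roughly 10 µC/cm². That is modest for a conductive elastomer, and rapid reversal leaves little net chemistry. Damaging pH shifts would need a sustained direct current offset, which series capacitors and a discharge path prevent. Injury by this route is therefore unlikely.

Next we consider heat. Assuming roughly 500 ohms, we dissipate about 18 mW. Local warming is possible, but in a perfused bath it should clear within seconds to tens of seconds, too quickly to accumulate across rested trials. We can check once with a probe beside the contact.

Finally, later trials use an older nerve, and renormalising each time can hide rundown. A few percent of drift during recovery could delay a slow approach to 90%, although it would hardly produce a severalfold change followed by full recovery. We can see it by tracking absolute amplitudes and including matched periods without block.

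So we equilibrate until responses are stable, confirm supramaximal stimulation, and use capacitor-coupled, balanced current. We record five baselines, verify block, and time recovery from switch-off to the first of three consecutive responses above 90%, with 2 s resolution. We keep duration constant within each four-trial series, balance 30 and 60 s across contacts and order, and standardise rests. Because neighbouring contacts may share affected tissue, we also log cumulative exposure per nerve. We then estimate the trial-number trend within each of the five nerves, treating failures to recover as censored. Progressively longer recovery, with amplitude and latency returning to their original values, supports cumulative, reversible carryover. A falling plateau suggests injury or rundown, while a flat trend means no detectable accumulation at that dose and spacing.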